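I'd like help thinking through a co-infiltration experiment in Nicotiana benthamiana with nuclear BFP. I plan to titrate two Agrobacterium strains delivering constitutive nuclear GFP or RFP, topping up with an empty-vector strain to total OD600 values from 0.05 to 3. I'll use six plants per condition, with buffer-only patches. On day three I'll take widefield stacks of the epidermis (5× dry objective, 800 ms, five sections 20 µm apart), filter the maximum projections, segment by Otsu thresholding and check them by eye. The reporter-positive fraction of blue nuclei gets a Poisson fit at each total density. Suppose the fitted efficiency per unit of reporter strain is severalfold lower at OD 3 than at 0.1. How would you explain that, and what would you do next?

The important detail is that the empty-vector strain separates reporter dose from total bacterial density. If bacteria acted independently, the positive fraction would follow 1 − exp(−α × reporter OD), with the same α at every total density. The fit already allows for running out of untransformed cells, so a falling α means that each reporter bacterium achieves less in a crowd.

Could crowding simply dim nuclei until you miss them? For a severalfold drop, most expressing nuclei at low reporter doses would have to go undetected. That is unlikely with a constitutive fluorophore concentrated in the nucleus on day three and an 800 ms exposure. Otsu thresholds adjust to overall brightness, and your visual check against BFP positions and buffer patches would expose a large population of faint, unscored nuclei. Losing a few borderline ones would only nudge the fit.

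I would read this as real density-dependent antagonism, most plausibly competition for attachment sites, resources or host transfer machinery, or stronger plant defense.

Next, hold the reporter at a low, nonsaturating OD and titrate different fillers: the empty-vector strain, one with no T-DNA, a virB secretion mutant and heat-killed cells. Relief without T-DNA or secretion would implicate transfer or later steps, suppression by any live filler would suggest competition for space or resources, and suppression by dead cells would point toward defense or physical blocking. For routine co-expression, keep total OD near or below roughly 0.5.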